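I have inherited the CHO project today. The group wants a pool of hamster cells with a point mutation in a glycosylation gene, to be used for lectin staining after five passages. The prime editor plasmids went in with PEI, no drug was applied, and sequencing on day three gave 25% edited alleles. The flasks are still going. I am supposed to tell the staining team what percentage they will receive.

I could quote 25%, since daughters inherit the mutation, but that assumes edited cells keep pace. In HEK293 cultures, their share can shrink after day three, probably because heavy PEI and DNA uptake harms the very cells that get edited. Support for that is thin, and I cannot assume CHO behaves identically.

For a provisional figure, I will use p/[p + (1 − p)2^d], with p the starting fraction and d the doublings lost. Losing one leaves about 14%. For the real figure, I will sequence every third day until the value settles, and report late divided by early as retention.

A drop would not prove that altered glycosylation slows growth. If staining separates the cells, I can sort and rest them, then mix positives equally with negatives and, separately, with parental cells. Twelve days of steady ratios would point to delivery.

In that case I will try a milder reagent first. My fallback is a piggyBac editor under continuous puromycin selection, with CAG replacing CMV, which can work poorly once integrated. Should editing stay weak after a week, I will check editor protein before ordering new guides.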